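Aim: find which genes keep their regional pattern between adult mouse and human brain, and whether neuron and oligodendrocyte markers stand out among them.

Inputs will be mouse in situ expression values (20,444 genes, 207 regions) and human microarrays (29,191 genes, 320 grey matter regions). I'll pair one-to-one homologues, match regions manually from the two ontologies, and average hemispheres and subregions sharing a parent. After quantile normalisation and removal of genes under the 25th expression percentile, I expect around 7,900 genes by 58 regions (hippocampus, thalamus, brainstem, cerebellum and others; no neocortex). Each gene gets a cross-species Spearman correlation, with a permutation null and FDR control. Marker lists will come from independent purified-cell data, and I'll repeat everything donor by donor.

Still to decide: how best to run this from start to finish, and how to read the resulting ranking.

Going from the full atlases to 7,900 genes and 58 regions could in principle erase the cell-type patterns you want. That would require preferentially losing the markers or averaging away their contrasts. Neither seems likely: neuronal and oligodendrocyte programmes involve many well-expressed genes with one-to-one homologues, and hippocampus, thalamus, brainstem and cerebellum differ greatly in neuron and myelin content. You will lose fine nuclear and laminar detail, but the broad pattern should survive. Comparing marker loadings on the leading principal components before and after reduction will confirm that cheaply.

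Neighbouring regions also resemble each other, so freely shuffling region labels gives optimistic significance. This affects how many genes pass FDR without altering their correlation ranking. Add shuffles within major divisions to identify conservation beyond gross anatomy.

I'd go ahead as planned. Fix the region matches and probe-selection rules before seeing correlations, normalise each species separately, then filter and calculate Spearman correlations. Test each marker list by AUROC against genes of similar expression and regional variance, and check that the leading genes and enrichments recur across donors.

Read a high rank as a conserved relative pattern across these 58 regions, with no claim about neocortex or absolute expression. I'd expect correlations to shift positive overall and both marker sets to lean high, largely reflecting conserved cell composition rather than regulation within cells. A low rank can mean flat expression or a poor probe, so call a gene divergent only if its pattern is reproducible within each species.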